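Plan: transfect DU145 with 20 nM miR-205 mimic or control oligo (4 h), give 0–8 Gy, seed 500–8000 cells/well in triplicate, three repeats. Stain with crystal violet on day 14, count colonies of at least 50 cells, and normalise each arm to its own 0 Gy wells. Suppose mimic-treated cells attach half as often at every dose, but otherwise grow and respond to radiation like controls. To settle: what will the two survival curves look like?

The clonogenic assay was built around adherent cells that grow from single cells into separate colonies, and it assumes that plating losses are independent of dose. DU145 suits it well, and your supposition meets that condition. If controls plate at, say, 40% and mimic-treated cells at 20%, a dose leaving one tenth surviving gives colony yields of 4% and 2%. Each divided by its own 0 Gy value is 0.1.

Halving attachment also halves the effective density, which could matter if the cells depended strongly on their neighbours. DU145 clones readily when sparse, though, and you specify otherwise equal growth, so this should not appreciably separate the curves. Low counts at 8 Gy are another consideration, but at a rough survival of 2%, 8,000 mimic-treated cells would still give about 30 colonies. That costs some precision without shifting the curve.

Your two curves should overlap within experimental scatter, both starting at 1 and falling with the same shoulder and slope, for a dose enhancement ratio of about 1. The mimic wells will have half as many colonies at each dose, which you should report separately as reduced plating efficiency.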